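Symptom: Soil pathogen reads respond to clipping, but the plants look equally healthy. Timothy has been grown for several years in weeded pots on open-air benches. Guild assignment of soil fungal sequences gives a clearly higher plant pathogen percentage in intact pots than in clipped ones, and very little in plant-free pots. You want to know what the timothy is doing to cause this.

Possible cause: The signal may belong mostly to one fungus living on another plant, often overlooked, such as moss. The summed percentage pools all hosts. Weeded pots can still be mossy, and plant-free pots offer different light and moisture, so a fungus missing from them need not depend on timothy.

Diagnosis: For every sequence variant, subtract its clipped mean percentage from its intact mean percentage and divide by the gap for the whole guild. Verify the identity of those explaining most of the gap, and consult host records beyond the database label. Recalculate the abundance and diversity effects with the top taxon and any specialists on other plants left out.

Action: Present both sets of estimates. An effect that leaves with a moss specialist says nothing clear about pressure on timothy. An effect carried by grass pathogens, such as Pyrenophora, justifies investigating the plant. Never discard a fungus merely for being abundant.

Confirmation: This cause is only sparsely documented. Compare the suspect's abundance with moss cover, and examine moss and timothy tissues separately.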